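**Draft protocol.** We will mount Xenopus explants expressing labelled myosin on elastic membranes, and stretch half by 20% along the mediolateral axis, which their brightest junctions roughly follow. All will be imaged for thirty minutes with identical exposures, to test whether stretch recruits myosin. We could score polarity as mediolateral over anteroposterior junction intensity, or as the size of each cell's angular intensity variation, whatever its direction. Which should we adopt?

**Comments.** Bleaching is unlikely to separate the groups, since their exposures are identical.

The difficulty is that your treatment has two routes to a higher ratio. Whenever that is so, a change through one route can be credited to the other. Psychologists meet this when they count choices of the poorer option as exploration: after rewards are swapped, simple habit produces those same choices.

Your counterpart of habit is rotation. Stretch could bring already bright junctions into the mediolateral class, and you would report recruitment. In fly embryos, a tissue-wide pull can raise axis-based polarity in just this way, with no extra myosin. Results differ among laboratories, and frog tissue needs its own check. Adopt the second score, as follows.

1. Plot cell and junction orientations over time in both groups.
2. For every cell, fit I(θ) = m + a·cos2θ + b·sin2θ to junction intensity against angle.
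3. Calculate A = √(a² + b²) before averaging cells, and estimate its noise floor by shuffling intensities among each cell's junctions.
4. Compare A and dA/dt, using explants as replicates.
5. Analyse the enriched junctions' direction separately, and read a difference confined to the ratio as pointing to alignment.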